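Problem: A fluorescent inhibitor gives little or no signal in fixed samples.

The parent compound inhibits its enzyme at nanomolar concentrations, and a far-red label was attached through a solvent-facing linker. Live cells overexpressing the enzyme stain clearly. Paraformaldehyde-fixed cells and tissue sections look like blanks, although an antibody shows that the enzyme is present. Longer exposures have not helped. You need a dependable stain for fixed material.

This pattern can arise when the dye has weakened the inhibitor. The two are similar in size and bind as one ligand, even when the linker faces solvent. Abundant enzyme in live cells can hide a large loss of affinity. Crosslinking may then weaken binding further or restrict access, although that explanation is unproven. Longer exposure cannot recover probe that never stayed bound.

1. Remake the probe, putting binding ahead of autofluorescence. Start with Alexa488, a sulfonated rhodamine. Such conjugates can be around a hundred times more potent than one carrying the cyanine Alexa647. Alexa568 offers a second color, but may give more nonspecific signal.
2. Measure the parent and both conjugates in one potency assay, since different methods give different apparent affinities. Include probe-only wells to detect dye fluorescence in the readout.
3. Verify binding independently. In fluorescence correlation spectroscopy, adding target should produce a slowly diffusing component.
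4. Calculate occupancy as c/(c + Kd), with c the free probe concentration. At 100 nM, a Kd of 4 nM would fill 96% of sites, whereas 400 nM would fill 20% before washing. IC50 only approximates Kd.
5. Stain the preparation you actually need. For fixed cells, begin at 100 to 300 nM for 15 minutes at room temperature, then titrate for contrast. Buffer at pH 7.4 is a reasonable start. These impermeant probes need permeabilization to reach intracellular sites directly.
6. Include unfixed cells. If they alone stain, try labeling first and fixing afterward.
7. Require loss of signal after preincubation with about 2 µM unlabeled inhibitor, and in a knockout or active-site mutant.

The dye preference rests on one BACE1 inhibitor and linker, so your own assay has the last word. Some rhodamines, including silicon rhodamine, can also sharply weaken binding. There is no reason here to replace Alexa647 on antibodies.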